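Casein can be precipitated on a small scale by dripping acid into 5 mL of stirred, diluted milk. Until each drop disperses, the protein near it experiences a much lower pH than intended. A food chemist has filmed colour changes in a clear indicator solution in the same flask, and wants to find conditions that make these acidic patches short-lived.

The usual approach adjusts only the stirrer, which overlooks how far the drops fall. A few centimetres can speed mixing roughly five- to eightfold, compared with three- to fivefold for doubled rotation. Under weak stirring, that advantage may vanish.

The two must therefore be examined jointly. Clamp the outlet at three distances above the liquid, and time colour uniformity at three speeds for each, with at least four repeats. Accept only differences that stand clear of the scatter. These factors have narrow support, so rely on timings from the actual flask.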